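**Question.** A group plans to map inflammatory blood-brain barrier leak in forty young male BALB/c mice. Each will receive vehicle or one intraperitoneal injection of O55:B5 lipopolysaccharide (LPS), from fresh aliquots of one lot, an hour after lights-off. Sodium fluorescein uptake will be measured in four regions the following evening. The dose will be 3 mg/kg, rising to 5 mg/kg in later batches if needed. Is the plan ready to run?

**Model answer.** Variation between LPS lots is the familiar criticism, but only one lot is being used. The weaker point is the assumption that somewhere between an ineffective exposure and an intolerable one lies a useful range. Where the same treatment produces both the measured change and a dangerous illness, that range can be very narrow or missing altogether.

The measured change here is dye entry, and the illness is systemic inflammation. In young male C57BL/6 mice, a lone evening injection can give almost no extra entry at 3 mg/kg, yet cause deaths at 5 mg/kg. Should BALB/c mice respond similarly, the early batches would suggest an intact barrier and the later ones would map only survivors. Forty animals could yield no trustworthy map.

The plan is therefore not ready, and should first test repetition of a lower dose in place of escalation. In C57BL/6 mice, 2 mg/kg on two consecutive evenings can give consistent leak with almost no mortality. The benefit is unexplained and reports from other laboratories are mixed, so its transfer to another strain must be checked.

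A small BALB/c cohort should receive 2 mg/kg an hour after lights-off on both days, with weight and humane endpoints monitored, followed by fluorescein 24 hours after the second dose. The full study should proceed only if these mice survive and show uptake clearly above time-matched vehicle controls.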